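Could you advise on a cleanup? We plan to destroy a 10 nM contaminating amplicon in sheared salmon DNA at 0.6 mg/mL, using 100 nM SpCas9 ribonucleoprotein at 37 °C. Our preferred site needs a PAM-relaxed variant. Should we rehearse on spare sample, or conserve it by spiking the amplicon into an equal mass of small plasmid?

Your two rehearsals surround a limited reagent with different company. When several takers share one supply, their shares needn't follow the amounts added. In frog oocytes, equal RNA doses for two potassium channel subunits give currents dominated by one, for unknown reasons, although each works alone.

Your amplicon probably has to share Cas9 with all the surrounding DNA, so a mild substitute could endorse a cleanup that leaves the real contaminant intact.

Use spare sample, because sheared genomic DNA inhibits far more than equal plasmid. At your dose, expect no detectable cutting by the variant, while even wild-type stalls early near a fifth. Test 0.01, 0.05, 0.2 and 0.6 mg/mL against amplicon alone, holding target constant, and give any plasmid its own series. Record both rate and final fraction cut, and choose a dilution that removes enough.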